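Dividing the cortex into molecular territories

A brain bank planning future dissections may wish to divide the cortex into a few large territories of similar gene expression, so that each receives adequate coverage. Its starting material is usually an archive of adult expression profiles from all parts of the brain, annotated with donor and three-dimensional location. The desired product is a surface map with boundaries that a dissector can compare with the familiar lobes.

Boundaries can be no better than the gradients from which they are drawn. Although the map is cortical, those gradients should be learned from the complete archive. Cortex by itself offers modest expression contrasts, while deep nuclei, brainstem and cerebellum help anchor axes passing through it. Omitting them can produce different gradients that follow the lobes less closely.

Begin by adjusting for donor across all structures at once, which preserves their differences. Use partial least squares to predict standardized (|x|, y, z) from centered expression, selecting roughly three components by cross-validation. Refit to the full archive and calculate each sample's scores. The restriction to cortex belongs here, after fitting. Interpolate cortical scores by distance weighting, then cluster the surface values, for example with k-means, to obtain territories.

The superiority of whole-brain fitting is provisional and cannot be assumed for PCA. Draw a second map from a cortex-only fit and a third from coordinates alone, then compare their agreement with lobes and their stability when donors are left out.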